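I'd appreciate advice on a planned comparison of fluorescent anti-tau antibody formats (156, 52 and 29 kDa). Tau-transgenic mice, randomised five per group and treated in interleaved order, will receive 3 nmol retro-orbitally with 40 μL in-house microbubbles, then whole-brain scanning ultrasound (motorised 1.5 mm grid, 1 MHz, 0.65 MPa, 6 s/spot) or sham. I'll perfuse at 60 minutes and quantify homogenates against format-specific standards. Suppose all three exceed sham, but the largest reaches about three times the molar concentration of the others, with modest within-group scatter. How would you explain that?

Let's follow the antibody from the syringe. We inject equal moles, and format-specific standards correct for different amounts of dye per molecule. Some dose may stay behind the eye, but that should mostly add scatter.

Once in blood, the formats part company. The 29 kDa fragment is readily filtered by the kidney, and the 52 kDa fragment is also cleared much faster than IgG. The 156 kDa antibody escapes filtration and is recycled by FcRn. Over our hour, its concentration stays high while the fragments' concentrations fall substantially.

Next we reach the barrier. Could ultrasound simply have opened it more in the IgG mice? Home-made bubbles vary and deteriorate, but we would need a roughly threefold permeability advantage that tracked one group. Randomisation, interleaving and a fixed motorised scan make that unlikely, and the modest scatter argues against large variation in opening. The barrier stays open through the hour, so whatever remains in blood keeps entering. Smaller molecules cross and diffuse more easily, but their supply is dwindling, and they may also leave more readily unless bound to tau.

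Then we perfuse, homogenise and count dye. Could we be reading leftover blood or detached label? Residual blood would favour IgG, but the matching shams estimate that contribution, so we check that the gap survives subtraction. Degradation products or antibody lost in a discarded pellet would have to differ greatly between formats to create a threefold gap. That is unlikely within an hour if we use purified conjugates and standards processed in brain homogenate.

We would therefore read this as a real delivery advantage for the largest format, most likely because longer circulation outweighs poorer permeability. Bivalent binding may add some retention. It does not show that IgG crosses more easily or engages more tau. Plasma sampling across the hour would test the explanation, since dividing brain uptake by plasma exposure should shrink or reverse its lead.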